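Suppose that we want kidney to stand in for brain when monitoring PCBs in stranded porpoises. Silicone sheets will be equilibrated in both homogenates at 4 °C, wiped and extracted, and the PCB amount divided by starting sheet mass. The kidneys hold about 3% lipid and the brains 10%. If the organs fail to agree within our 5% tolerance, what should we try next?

Before abandoning the substitution, notice that everything recovered is credited to one source. Whenever a second source contributes, and the blank lacks it, the named source gets too much credit. In gut fermentation experiments, acids that arrive with a digested food pass for bacterial products, because the water control never contained them.

Here the second source is lipid that soaks into the silicone, carrying PCBs. Wiping leaves it inside, so both organs read high, and unequal uptake could make matching organs disagree.

Which reads higher cannot be deduced from fat content. On limited evidence, sheets gain about 0.6% in kidney but only 0.3% in the fattier brain. That would raise kidney roughly 7% relative to brain, enough to fail our tolerance.

Next, therefore, repeat the exposure with each clean, dry sheet weighed on a microbalance. Afterwards wipe it, rinse briefly with water, dry and reweigh. Divide its concentration by (1 + Kf), where f is its own fractional gain and K is the compound's lipid/silicone partition coefficient, roughly 23 if unknown. Judge the substitution on these corrected values, paired within each animal.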